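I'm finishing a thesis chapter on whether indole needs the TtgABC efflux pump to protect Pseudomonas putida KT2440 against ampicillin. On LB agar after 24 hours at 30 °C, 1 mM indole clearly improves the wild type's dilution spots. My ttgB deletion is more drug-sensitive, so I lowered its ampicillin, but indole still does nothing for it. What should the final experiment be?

Give indole the same adjustment you gave ampicillin, since 1 mM may overshoot this mutant's protective window. Efflux mutants can need less, although that evidence is qualitative and mainly from P. aeruginosa.

Prepare ten plates per strain by crossing 0, 0.1, 0.25, 0.5 and 1 mM indole with zero or similarly inhibitory ampicillin. Incubate each indole level in its own enclosure and compare survival against the drug-free plates. Reproducible rescue anywhere shows that ttgB is not strictly required. Otherwise, test 0.05 mM, 2 mM if tolerated, nearby ampicillin doses and complementation before concluding.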